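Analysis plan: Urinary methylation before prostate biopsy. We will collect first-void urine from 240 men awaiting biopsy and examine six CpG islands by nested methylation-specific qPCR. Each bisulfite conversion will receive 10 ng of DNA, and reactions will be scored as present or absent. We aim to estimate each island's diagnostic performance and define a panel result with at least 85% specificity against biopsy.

**Measurement.** Each island will have two assays, one on the forward strand and one on the reverse, covering different regions with outer primers under 200 bp apart. In low-input urine DNA, such assays often detect substantially different prostate cancer patients. A single assay would therefore tend to understate how many cancers an island can reveal.

**Primary variable.** An island will be positive when either assay amplifies and negative when neither does. Where both amplify, we will keep the stronger signal. A result from only one assay will count fully as positive.

**Island performance.** Sensitivity will be the fraction of biopsy-positive men with a positive island, and specificity the fraction of biopsy-negative men with a negative island. Against the more sensitive assay alone, we expect to gain a few to about 25 percentage points of sensitivity and lose up to about 20 points of specificity, usually much less. Although some biopsy-negative men may have missed cancers, all will remain controls in these calculations.

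**Disappointing pairs.** Where combining performs poorly, we will calculate the fraction of cases and the fraction of controls detected only by the second assay. We will retain that assay where the added cases justify the added false positives. This decision does not require knowing why the assays disagree.

**Panel score.** Each island will contribute at most one point, giving a score from zero to six. Counting all twelve assays would give double weight to islands where both amplify. The gain from pairing usually exceeds the loss for individual islands, but its benefit to a whole panel is unmeasured, so we will calculate panel performance directly from these scores.

**Decision threshold.** We will tabulate sensitivity and specificity at each cutoff using the combined calls, so that the extra false positives are included. We will adopt the lowest number of positive islands that gives at least 85% specificity.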